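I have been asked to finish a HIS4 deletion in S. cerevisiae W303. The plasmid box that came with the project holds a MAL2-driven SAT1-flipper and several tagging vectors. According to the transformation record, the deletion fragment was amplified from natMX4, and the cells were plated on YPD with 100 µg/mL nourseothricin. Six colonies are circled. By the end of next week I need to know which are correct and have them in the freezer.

My first thought is to purify the colonies and grow selective overnights. Is there any reason that would fail?

There is one case in which it can. S. cerevisiae with an integrated SAT1-flipper, whose FLP recombinase is driven by the Candida albicans MAL2 promoter, grows poorly in nourseothricin broth. That promoter leaks even on glucose, and continual loss of the marker is the likely, though untested, explanation. I would expand such clones on YPD plates with 10 or 75 µg/mL of the drug and scrape off what I needed.

But my fragment came from natMX4. It carries no recombinase and has no way to flip itself out. The flipper in the box never went into these cells, so ordinary liquid cultures are right, and I will proceed as follows.

1. I will streak all six candidates on YPD with 100 µg/mL nourseothricin, the customary dose for natMX. The parent goes alongside to show that the plates select.
2. After two to three days at 30 °C, I will pick one colony of each into 5 mL of YPD with the same drug concentration and shake it overnight. The parent gets a tube of plain YPD.
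3. In the morning, I will mix 0.5 mL of each culture with 0.5 mL of sterile 30% glycerol and freeze it at −80 °C.
4. I will pellet another 1.5 mL and extract genomic DNA.
5. I will test both junctions by PCR, pairing a primer outside each homology region with one inside the marker. A third reaction will look for the HIS4 coding sequence, with parental DNA as its positive control.
6. I will keep the stocks of clones that give both junction products and lack the coding sequence.

That amounts to about five days, which leaves time to repeat a PCR if necessary.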